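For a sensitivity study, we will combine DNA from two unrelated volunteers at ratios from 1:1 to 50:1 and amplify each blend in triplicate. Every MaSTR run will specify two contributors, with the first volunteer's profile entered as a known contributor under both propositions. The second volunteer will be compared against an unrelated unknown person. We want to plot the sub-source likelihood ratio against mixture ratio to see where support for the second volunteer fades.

Plot the sub-source LR as proposed, using a logarithmic axis and showing each replicate. This figure, MaSTR's Simple LR, becomes misleading when a person could occupy several unknown positions, especially if one is surplus. Such analyses need the Overall LR, obtained by multiplying across loci for each position and then averaging.

Here the count is fixed by preparation, and conditioning on the first volunteer leaves just one open position. The second volunteer must occupy it at every locus, so there is nothing to average and no adjustment is required.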